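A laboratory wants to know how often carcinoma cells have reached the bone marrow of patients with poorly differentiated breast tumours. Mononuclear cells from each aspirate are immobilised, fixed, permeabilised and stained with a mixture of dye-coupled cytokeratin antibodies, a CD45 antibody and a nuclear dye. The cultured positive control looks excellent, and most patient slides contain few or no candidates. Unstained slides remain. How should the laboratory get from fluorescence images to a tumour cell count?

A hasty report could call marrow clear when it contains tumour cells too faint to score.

Suppose a cell binds N primary antibodies, each contributing brightness b. It is counted only if N × b exceeds a threshold T above background. Pooling clones covers more isoforms, but N remains limited by the cytokeratin present. A keratin-rich control therefore passes while perhaps nine in ten keratin-poor cells fail.

If each primary instead recruits m secondaries of brightness s, the signal becomes roughly N × m × s. The minimum detectable N falls from T/b to T/(m × s).

Accordingly, apply unlabelled CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. After washing, give 20 minutes in Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, with CD45-PE and DAPI. Any mouse IgG1 gets amplified, so CD45 must be another subclass, such as IgG2a clone 5B1. Wash and count green, nucleated cells lacking CD45.

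When N is zero, multiplication achieves nothing. The benefit in marrow needs checking, so stain spare slides both ways.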